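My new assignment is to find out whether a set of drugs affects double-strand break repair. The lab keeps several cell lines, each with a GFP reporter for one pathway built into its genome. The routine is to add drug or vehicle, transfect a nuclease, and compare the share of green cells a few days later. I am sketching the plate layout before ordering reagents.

That routine credits any difference in green cells to repair of the nuclease's cut. What if a drug produces GFP unaided? It could fill the gap left by inhibited repair, and I would reproducibly see nothing. I have little evidence on how common this is, but checking only costs extra wells.

Each pairing of drug and line therefore gets four conditions at matched dose and duration: vehicle alone, drug alone, vehicle with nuclease, and drug with nuclease. If the first two agree, I can compare the last two.

If drug alone adds a meaningful fraction of the induced signal, I will record the assay as confounded, since the contributions may not subtract cleanly. I will then pretreat for about two hours, transfect non-replicating reporters already cut in vitro, and read them at 24 hours. For each treatment, I will divide the reporter's positive count times mean intensity by the transfection marker's, then express that as a percentage of the value from intact reporters run alongside. A drop against vehicle would support chromosomal inhibition, although plasmids cannot prove it.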